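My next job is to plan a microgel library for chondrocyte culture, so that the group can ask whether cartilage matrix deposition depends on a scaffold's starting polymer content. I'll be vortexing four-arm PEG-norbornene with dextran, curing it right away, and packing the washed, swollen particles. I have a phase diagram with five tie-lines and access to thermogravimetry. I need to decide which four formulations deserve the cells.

The tempting first move is one formulation per tie-line. But these pellets don't follow the PEG-rich endpoint, so I could hand over four similar scaffolds and wrongly conclude that chondrocytes ignore polymer content. Overall PEG is what raises it linearly, so I'll use 2.2, 3.2, 4.3 and 5.3 wt%, all within the two-phase region, with matching chemistry and packing. Leaving a mixed tube waiting could inflate its content, so each gets the same quick transfer to the lamp. I'll measure the pellets and analyze matrix deposition against those values.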